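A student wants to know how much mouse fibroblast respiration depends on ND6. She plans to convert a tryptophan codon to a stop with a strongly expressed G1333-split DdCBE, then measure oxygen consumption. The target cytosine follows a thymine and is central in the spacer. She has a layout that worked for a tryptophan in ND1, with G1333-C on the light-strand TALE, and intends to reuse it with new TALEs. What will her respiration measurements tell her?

A quick reading could mistake normal respiration for evidence that ND6 is dispensable, when most copies may never have been edited.

**1. Why might the borrowed layout fail?**

Tryptophan stops require editing the noncoding strand. ND6 alone has its coding sequence on the heavy strand, so her cytosine is on the light strand. G1333-C belongs on the TALE recognizing the strand opposite the cytosine. She should therefore put it on the heavy-strand TALE, with G1333-N on the light-strand TALE.

**2. What must precede the respiration assay?**

She should compare both orientations in sorted cells after a week, because support for light-strand targets is limited. She should then repeat editing with the better one, allowing about four rounds to approach homoplasmy.

**3. Would reduced respiration then implicate ND6?**

Off-target mutations could also reduce it. She should divide mean non-target cytosine-to-thymine frequency across the mitochondrial genome by the untreated value. If that ratio is high, she should remake the cells using a 3′ hammerhead ribozyme, T2A linkage or both to lower expression, and recheck on-target editing.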